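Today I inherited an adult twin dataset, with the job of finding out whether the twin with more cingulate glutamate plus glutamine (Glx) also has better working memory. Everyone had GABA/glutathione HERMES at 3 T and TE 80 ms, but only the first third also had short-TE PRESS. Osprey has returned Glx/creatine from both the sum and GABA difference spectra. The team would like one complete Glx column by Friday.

My instinct is to scale the sum values to the PRESS mean and fill the gaps. But I need to know which twin is higher, and multiplication cannot change anyone's order. Neither HERMES estimate reliably orders people as PRESS does.

Is the sum at least quieter, since nothing is subtracted? Probably not. The difference spectrum uses every transient too, and I should expect a coefficient of variation around 15% there, against 20–25% for the sum. Sum Glx can also follow linewidth, so unequal shims could masquerade as a twin difference.

I will therefore keep three columns. PRESS will be primary where available, the difference estimate exploratory, and the sum a sensitivity check, each adjusted for linewidth.

Labs disagree about how well these measures match, so before opening the memory scores I will calculate each column's SD/mean and correlation with linewidth. In people with both scans, I will calculate consistency intraclass correlations against PRESS. Unless one exceeds about 0.75, I will not treat either estimate as a replacement.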